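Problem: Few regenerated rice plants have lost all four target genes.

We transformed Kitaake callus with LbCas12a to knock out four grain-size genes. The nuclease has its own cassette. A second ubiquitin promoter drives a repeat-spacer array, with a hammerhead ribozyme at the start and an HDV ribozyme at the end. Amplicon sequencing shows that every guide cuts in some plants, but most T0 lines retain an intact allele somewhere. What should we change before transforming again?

Suspect the guide cassette. Although Cas12a processes its own arrays, an array with only terminal ribozymes can edit poorly in stable rice, even from a strong promoter. Expect only a minority of lines to be complete knockouts.

1. Rebuild each of your four guides as its own hammerhead-crRNA-HDV unit, and join the units by Golden Gate assembly.
2. Keep them under a dedicated strong Pol II promoter, such as maize ubiquitin. Both features matter, so do not move the units onto the nuclease transcript. Together they can give nearly complete biallelic editing at four sites.
3. Score every site as wild type, monoallelic, biallelic or chimeric, and calculate the fraction f of lines biallelic at all four.
4. Plan at least ln(0.05)/ln(1-f) lines for a 95% chance of one complete knockout.

The mechanism is unknown, the evidence covers few guide sets in rice cultured at 32 °C, and other laboratories report mixed results. Check the improvement by comparing both constructs with identical spacers in at least 30 independent lines each.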